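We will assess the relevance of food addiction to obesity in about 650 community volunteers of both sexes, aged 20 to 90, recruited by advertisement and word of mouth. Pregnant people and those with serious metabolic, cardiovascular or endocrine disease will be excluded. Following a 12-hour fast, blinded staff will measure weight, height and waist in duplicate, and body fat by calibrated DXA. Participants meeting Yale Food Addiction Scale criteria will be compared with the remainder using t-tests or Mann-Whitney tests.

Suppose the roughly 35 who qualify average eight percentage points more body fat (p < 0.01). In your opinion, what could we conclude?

DXA separates fat from lean tissue and bone by their attenuation of two X-ray energies. Its repeat measurement error is roughly one percentage point of body fat, so an eight-point difference measured by blinded staff is well beyond instrument noise and cannot be put down to muscularity being mistaken for fat. The t-test or Mann-Whitney test, however, compares the groups as they come, including any differences in their makeup.

Sex is the imbalance most worth considering, since women carry roughly ten percentage points more fat than men and tend to meet the Yale criteria more often. If women made up 80% of the qualifying group and 60% of the remainder, that would contribute about two points. Even an entirely female group compared with an evenly mixed one would give only about five. Age adds roughly one to two points per decade, so the qualifying group would need to be decades older to close the gap, whereas addictive-like eating tends to be reported more by younger adults. Smoking generally pushes weight down, and a weight-promoting medication would need to be both common in that group and large in effect to contribute much. Lower activity could contribute, but may itself follow from greater weight. Realistic imbalances could trim the estimate, but are unlikely to erase it.

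You could reasonably conclude that food addiction, present in about 5% of these volunteers, is associated with substantially greater body fat. With 35 cases, the 95% confidence interval would be roughly three points either side of eight, assuming a standard deviation of about nine. Report the sex- and age-adjusted difference alongside it as the better estimate of its size. Because eating behaviour and fat were measured at the same time, the result does not establish which came first, and with so few qualifying, most obesity in the sample will occur in people without the diagnosis.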